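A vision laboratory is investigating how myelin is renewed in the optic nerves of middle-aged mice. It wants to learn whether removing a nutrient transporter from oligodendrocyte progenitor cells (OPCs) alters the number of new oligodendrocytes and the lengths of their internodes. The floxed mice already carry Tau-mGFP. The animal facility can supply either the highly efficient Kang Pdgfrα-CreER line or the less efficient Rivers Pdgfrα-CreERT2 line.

**Which driver should reveal the internodes?**

Choose Rivers, which labels some OPCs plus their progeny. Kang, despite being specific with Rosa26-YFP, can blanket the CNS with Tau-mGFP signal, obscuring individual cells.

**Would one tamoxifen dose or an earlier harvest make Kang usable?**

Probably neither would, since broad labeling can follow a single dose and appears at both 7 and 30 days. Evidence is limited, so examine pilot nerves.

**What if oligodendrocyte production looks unchanged?**

Rivers leaves about half of OPCs unrecombined, diluting effects. Retest using Kang without Tau-mGFP, administer EdU, and compare EdU-positive, CC1-positive cell densities.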